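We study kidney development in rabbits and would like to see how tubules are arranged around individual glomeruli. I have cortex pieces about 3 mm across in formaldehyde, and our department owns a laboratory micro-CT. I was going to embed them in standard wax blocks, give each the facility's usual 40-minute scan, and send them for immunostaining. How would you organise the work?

Start with one narrow core of unstained, paraffin-embedded cortex, and scan it overnight or longer with drift correction and phase retrieval. Tissue and wax have similar densities and your source supplies few photons, so a quick scan of a whole block will probably bury the tubules in noise. Coring removes surplus material, time adds photons, drift correction limits blur, and phase retrieval turns faint edge fringes into usable contrast.

Kidney can show even nuclei this way, but success differs among laboratories. Section and stain that core, and compare it with the matching slices. If your tubules are clear, stay with wax.

Otherwise, try freeze-drying spare fixed cortex. Acidify with acetic acid, wash in phosphate-buffered saline and then ultrapure water, dehydrate in ethanol, snap-freeze and lyophilise. Scan it unstained in a dry, closed holder, then rehydrate and embed. In liver this reveals microanatomy and permits H&E and immunostaining, although only about 30% of the volume may remain. Kidney needs its own validation, so measure shrinkage and test each antibody against routinely processed adjacent tissue.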